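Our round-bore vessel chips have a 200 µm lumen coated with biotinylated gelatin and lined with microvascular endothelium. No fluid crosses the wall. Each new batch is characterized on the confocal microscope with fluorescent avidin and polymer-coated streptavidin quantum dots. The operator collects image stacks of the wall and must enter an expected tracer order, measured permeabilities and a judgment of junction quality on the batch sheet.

1. Assign each tracer a route before predicting its rate. Size ranks only tracers that share a route. Avidin uses junctions, whereas these dots appear to cross the much larger area of the cell bodies and can read about four times higher.
2. Confirm linear fluorescence and excess binding capacity in a cell-free chip, because saturation hides flux.
3. Perfuse 0.1 µM tracer in 1% albumin and record the luminal signal, I₀. Flush briefly and image the captured signal, I, every two minutes for twenty minutes. Sum both over the same segment so that they represent amounts.
4. Calculate P = (dI/dt)(V/A)/I₀, since the slope of cumulative capture gives flux. A cylinder's volume-to-area ratio, V/A, is a quarter of its diameter, here 0.005 cm.
5. Overlay deposits on cell outlines, because evidence for the dot route is narrow. Diffuse signal sparing nuclei supports it.
6. Record dot permeability as apparent until the signal survives cell removal, since dots held in cytoplasm look similar.
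7. Judge junctions by avidin. High dot flux alone is no reason to reject a batch.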